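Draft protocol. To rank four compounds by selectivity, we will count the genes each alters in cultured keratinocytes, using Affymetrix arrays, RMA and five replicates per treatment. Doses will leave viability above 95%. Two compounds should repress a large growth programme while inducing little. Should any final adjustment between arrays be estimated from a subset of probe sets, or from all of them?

Comments. Dying cells would ordinarily be the first concern, but your viability limit deals with them. Notice instead that some treatments push mostly downward. A baseline estimated from everything absorbs part of any net movement, so real changes tend to shrink while stationary items appear to move.

The two repressors are therefore probably the most exposed to distortion, and could be ranked as unselective because of genes they never touch. A further curve fitted to all genes might then erase real repression.

Use a subset, if adjustment proves necessary. RMA can leave intensity-dependent skew large enough to dominate a count of modest hits, so add these steps before counting.

1. Draw M-versus-A plots for each compound against vehicle, and each array against probe-set means trimmed by 25% at both ends. Flat plots need no adjustment.
2. If they bend, delete controls and rank the rows within arrays. Eliminate those with the largest rank variance in four equal passes, re-ranking after each, to keep 5,000 common to all treatments.
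3. Fit one lowess curve per array to these rows, at span 0.25, and subtract it throughout.
4. Verify that the plots straighten, then rank the compounds.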